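A hasty reader would take an unedited barcode in a zebrafish signalling recorder to mean that the cell never received the signal. But the recorder must first be unlocked by heat and a drug, and one shock leaves most barcodes untouched, probably because few cells switch. Repeated mild pulses reveal far more editing.

The general point is that exposing every cell does not equip every cell to respond, and the unequipped ones look like true negatives.

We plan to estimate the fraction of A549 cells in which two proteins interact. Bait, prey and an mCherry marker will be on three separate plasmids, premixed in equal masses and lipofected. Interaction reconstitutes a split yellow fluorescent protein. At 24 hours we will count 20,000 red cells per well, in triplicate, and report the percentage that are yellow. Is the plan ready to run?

Its denominator assumes that every counted cell could have given a signal. Whenever some cannot, the response rate comes out too low. Here a red cell without bait or prey is like a cell whose recorder stayed locked. It scores as negative, and a universal interaction could appear confined to a subset.

The plan needs revising, and the zebrafish solution of more treatment is no guide: extra DNA does not improve co-expression. Despite thousands of copies per cell, only about half of expressing cells detectably express all three lipofected plasmids. The explanation is unknown.

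Move mCherry onto the bait plasmid, give the prey plasmid a blue reporter, and drop the separate marker. Use single-colour samples for compensation and omit each plasmid in turn to set its threshold. Then report yellow cells as a percentage of live singlets that are both red and blue.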